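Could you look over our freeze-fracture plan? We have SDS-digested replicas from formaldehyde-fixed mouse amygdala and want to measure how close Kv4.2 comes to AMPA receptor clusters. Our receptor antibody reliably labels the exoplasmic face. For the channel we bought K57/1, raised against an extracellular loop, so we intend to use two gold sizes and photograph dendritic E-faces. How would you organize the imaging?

Plan on collecting matched complementary replicas, because your two labels will probably lie on opposite faces. Extracellular epitopes normally label the E-face, but K57/1 labels the protoplasmic face (P-face) in fixed rodent amygdala. Photographing only E-faces could miss essentially all your channel signal.

Begin with K57/1 alone and inspect both faces. In parallel, label replicas with an antibody against the intracellular Kv4.2 C-terminus, and process knockout tissue identically. Accept P-face gold if it matches the second antibody's distribution and vanishes in the knockout. Immunoperoxidase on permeabilized sections gives a further check, with product expected inside dendrites. The reversal is unexplained and rests on limited qualitative evidence, so this pilot is worth the time.

If it holds, retain both halves of each fracture and find the same dendrite in each. Outline the receptor clusters on the E-face, mirror and align that image with its P-face partner, and measure from the cluster edges to the Kv4.2 particles. Keep scoring your receptor antibody on its established face, since K57/1's behavior does not transfer to other antibodies.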